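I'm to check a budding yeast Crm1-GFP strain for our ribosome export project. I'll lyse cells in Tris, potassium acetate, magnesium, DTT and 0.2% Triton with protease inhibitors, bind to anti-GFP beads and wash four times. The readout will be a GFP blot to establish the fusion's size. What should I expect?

Extraction followed by washing makes me pause, because loosely attached material can leave unnoticed. Some bacteria stop binding a fluorescent probe when treated with EDTA, possibly because their surface layers come away. With Crm1, this Tris buffer can lose every pre-ribosome, even those containing 35S, whereas a phosphate/NaCl buffer with EDTA, fluoride, vanadate and NP-40 recovers them, for unknown reasons.

But that failure needs a measurement that depends on a partner staying bound, and mine has none. Crm1 and GFP are one polypeptide, and its length is all I want. If the strain is right, I expect a band about 27 kDa larger than untagged Crm1 would be. I'll use the Tris buffer as planned.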